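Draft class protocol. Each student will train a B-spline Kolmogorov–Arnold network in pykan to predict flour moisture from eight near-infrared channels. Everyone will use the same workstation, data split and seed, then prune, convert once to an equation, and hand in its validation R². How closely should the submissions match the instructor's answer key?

Comments. The key assumes that repeatable training makes the next step repeatable too. But a procedure that chooses among rival functions and fits their constants can magnify tiny numerical differences. That is probably why pykan networks agreeing in R² to six decimals can yield either nearly identical equations or useless ones. Expect matching networks, but a student who does everything correctly may still miss the key. Revise as follows.

1. Before class, try about ten seeds. Repeat three, including the worst and the class seed, about six times each, within one process and in fresh ones.
2. Have everyone save each equation immediately.
3. Score its validation accuracy and its fidelity, meaning R² against the network's own predictions. Provisionally count fidelity below 0.5 as a failed conversion, without penalising the student.
4. If marking requires one answer, train with Chebyshev edges, seeded before initialisation, which need no conversion.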